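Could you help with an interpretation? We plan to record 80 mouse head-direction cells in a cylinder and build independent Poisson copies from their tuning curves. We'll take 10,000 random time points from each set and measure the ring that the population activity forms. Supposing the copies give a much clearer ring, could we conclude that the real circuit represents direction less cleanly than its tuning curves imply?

Your real and synthetic cells would be judged under just one way of choosing data. When things differ in where they perform best, a fixed procedure confounds their quality with their fit to that procedure. In mass spectrometry, some highly charged peptides give weak signals at the standard fragmentation energy and much stronger ones at about half of it.

Your recording may be that peptide, with random sampling as the standard energy. If so, you would blame the circuit for a loss made in analysis. For head-direction cells this is only a suspicion.

It comes from rat grid cells, where random time points are known not to be neutral. The recorded torus largely disappears in them and emerges in the most active vectors, probably at peaks of shared oscillations. Non-oscillating Poisson cells go the other way. Before concluding anything, analyse the 10,000 most active and 10,000 random vectors from both sets, over about 20 simulations and draws. Add copies modulated by any common rhythm in your spike spectra. If the ranking flips, report the flip. If the plain copies win under both rules, your interpretation gains support.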